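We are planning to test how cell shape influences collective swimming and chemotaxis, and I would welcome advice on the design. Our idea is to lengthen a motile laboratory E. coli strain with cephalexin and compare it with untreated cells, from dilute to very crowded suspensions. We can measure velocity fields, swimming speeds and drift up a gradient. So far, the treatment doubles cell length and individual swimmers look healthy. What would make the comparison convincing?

Above all, show that you have changed length without adding adhesion. This treatment can greatly intensify autoaggregation through Antigen 43, which healthy individual swimming will not reveal.

1. Look for clumps or rapid settling in both groups, using your densest suspension and longest experiment.
2. If Antigen 43 produces clumps, run everything in Δflu. Establish that the deletion preserves untreated collective motion and chemotaxis, and that treated mutants remain dispersed, normal swimmers. A strain that never clumps can stay as it is.
3. Match local volume fractions between lengths, from around 0.0005 to 0.1, in chambers of several heights with dye-checked gradients.
4. Obtain the spectrum E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩) from the velocity transform ṽ and imaged area A. Its peak's excess over the dilute value is your collective amplitude.
5. Divide drift by motile fraction and squared swimming speed, both measured at each density. Scale by each group's dilute result and plot against amplitude.

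Longer cells may well show weaker or unchanged collective motion, although how widely that holds is uncertain.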